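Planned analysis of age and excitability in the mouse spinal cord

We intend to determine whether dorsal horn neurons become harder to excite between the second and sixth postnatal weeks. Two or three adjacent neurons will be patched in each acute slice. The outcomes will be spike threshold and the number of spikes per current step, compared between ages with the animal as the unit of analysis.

These readings will come from cells beside which a pressurized pipette has just advanced. In dense rat cortical cultures, approach and indentation mechanically evoke a calcium plateau in about a third of neighbors, briefly raising their excitability without clearly changing input resistance. Waiting restores approximately baseline values there. Whether slices behave alike is unsettled, so we will treat the effect as possible and will not accept stable resistance as clearance. At both ages, the primary analysis will use only sweeps begun at least 10 minutes after the most recent nearby seal.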